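An NMR spectroscopist studying peptide binding naturally assumes that signals from free and bound protein decay equally fast. When the bound signal actually decays much faster, the fit compensates by lowering the amount of complex. The curves look fine, and binding comes out too weak.

An epidemiologist estimating dengue prevalence from blood counts may assume that cases and non-cases look just as they did at another hospital. The estimate can run high, probably because other differences between hospitals get counted as disease. Both people have fixed something uncertain, and the number left adjustable pays for it.

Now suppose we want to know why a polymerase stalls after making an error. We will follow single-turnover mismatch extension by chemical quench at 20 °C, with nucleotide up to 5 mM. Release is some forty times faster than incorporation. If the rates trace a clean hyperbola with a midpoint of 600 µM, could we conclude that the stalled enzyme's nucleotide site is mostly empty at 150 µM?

What have we fixed? We have declared rate proportional to occupancy. That is our version of equal decay rates or interchangeable hospitals, and the midpoint, like the amount of complex or the prevalence, must take up any error.

The analogies can't supply the direction. But in mismatch extension the midpoint can exceed the net Kd roughly four- to thirteenfold, possibly because a second nucleotide binds weakly and hastens chemistry. That rests on one enzyme and mismatch, yet it means our supposedly empty site could be at least half full.

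So fast release and a clean hyperbola don't establish affinity. Titrate a fingers-labelled enzyme on a dideoxy primer, starting far below 600 µM. Measure binding by stopped-flow with both blocked and normal primers, then fit everything together with product formation. Until then, call 600 µM a Km and leave occupancy open.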